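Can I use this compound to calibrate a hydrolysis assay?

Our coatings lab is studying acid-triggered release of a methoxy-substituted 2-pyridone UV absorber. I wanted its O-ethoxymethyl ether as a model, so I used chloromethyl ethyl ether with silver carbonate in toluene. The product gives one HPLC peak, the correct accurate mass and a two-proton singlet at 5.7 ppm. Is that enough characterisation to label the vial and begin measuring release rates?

You need a carbon spectrum first, because you have probably made the N-ethoxymethyl isomer. The rule that silver gives O-alkylation comes from ordinary alkyl halides and can reverse completely with your reagent. One HPLC peak says nothing about the attachment site, and both isomers fit your mass and singlet.

Find the carbon attached to those protons by HSQC. Around 91 ppm supports the O-ether, while 71–78 ppm points to nitrogen. Confirm the latter by looking for HMBC cross-peaks to both ring carbons beside nitrogen.

To remake it, stir the pyridone in dry DMF (0.3 M) with 2 equivalents of DIPEA and 3 of the chloride for about 3 hours at room temperature. The chloride is volatile and carcinogenic, so work in a hood. Add water, extract into ethyl acetate, and separate on silica. Expect mostly O-ether, but check the crude NMR, since little is known about how general this preference is.

The distinction matters even though both isomers would release the same absorber. N-protected material may resist acid, so your rates could describe the wrong linkage.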